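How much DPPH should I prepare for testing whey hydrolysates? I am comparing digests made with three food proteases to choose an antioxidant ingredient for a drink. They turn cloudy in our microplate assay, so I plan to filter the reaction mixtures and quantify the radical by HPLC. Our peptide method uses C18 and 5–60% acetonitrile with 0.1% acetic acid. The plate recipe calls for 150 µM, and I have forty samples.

Plan on a final concentration of 2.5 mM, leave out the acetic acid, and confirm the level on your instrument before running the digests.

With so much water in the eluent, radical turns into DPPH-H on its way through the system. Even a 1 mM injection can disappear, so the plate recipe will probably leave nothing to measure. Acid adds extra peaks and spoils the separation of the two forms.

To confirm the level, make plain DPPH in methanol at every half millimolar from 0.5 to 3 mM and inject each exactly as you would a sample. DPPH-H comes off first and lacks the 517 nm band, so measure it at 330 nm and the radical at 517 nm. Find where radical area divided by DPPH-H area stops increasing, make sure the peaks are not saturating the detector, and stay above that point. It may be near 2 mM, but that is not established across columns.

For 2.5 mM, use 500 µL of 3 mM reagent per 100 µL of digest. Forty samples need 20 mL, plus extra for controls and calibration.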